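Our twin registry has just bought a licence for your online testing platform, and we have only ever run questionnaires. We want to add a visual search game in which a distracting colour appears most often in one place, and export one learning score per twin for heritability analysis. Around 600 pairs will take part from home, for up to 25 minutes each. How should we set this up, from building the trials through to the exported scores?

I'd use the additional singleton task and pilot its reliability first. The group effect is robust, but individual learning scores are often noisy, and twin models count that noise as nonshared environment, lowering heritability.

1. Build a ring of eight shapes, with one diamond among circles or vice versa. Twins press a key to report whether the line inside the odd shape is horizontal or vertical.
2. On two thirds of trials, give one nontarget a different colour, using a colourblind-friendly pair. Put it in one location 65% of the time, and balance target positions on distractor-free trials.
3. Use 500 ms of fixation, a three-second deadline and brief error feedback. Twenty practice trials and six blocks of 80 should roughly fit, with points and short breaks between blocks.
4. Give everyone the same frequent location and sequence, so that these add no differences between people. Require a computer keyboard, and ask twins to play separately without discussing it.
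5. Put individual and family IDs in personal links. Save every trial's IDs, block, target and distractor locations, RT and accuracy, and test the export before launch.
6. Score the exported trials in R. Drop practice, errors, RTs under 200 ms and people below about 70% accuracy. Subtract mean log RT with frequent-location distractors from that with rare-location distractors, so positive scores indicate learning. Also score capture, as rare-location minus distractor-free log RT.
7. Save one row per twin with IDs, scores and trial counts, then join zygosity, age and sex by ID. Fit an ACE model in OpenMx or umx, adjusting for age and sex.
8. Refit adjusting for capture too. More distractible people have more to suppress, so apparent heritability of learning could reflect distractibility. For this check, compute the two scores from separate rare-location trials to avoid shared noise.

Pilot on 60 to 100 people outside the twin sample, checking duration and split-half reliability averaged over many random splits. A few extreme people can inflate it, so plot odd-trial against even-trial scores and re-estimate without bivariate outliers. Around .7 would be good, but expect lower. Below about .5, model two half-scores as indicators of a latent learning factor, accepting wide confidence intervals. If it is near zero, make capture or search speed your main phenotype, since both come from the same trials and are usually more reliable.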